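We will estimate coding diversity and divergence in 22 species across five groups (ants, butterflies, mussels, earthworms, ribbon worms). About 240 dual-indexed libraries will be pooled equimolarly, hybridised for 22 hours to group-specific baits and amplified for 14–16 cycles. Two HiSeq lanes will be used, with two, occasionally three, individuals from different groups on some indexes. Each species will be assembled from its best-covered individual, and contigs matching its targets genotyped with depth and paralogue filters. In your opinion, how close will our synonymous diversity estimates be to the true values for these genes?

Let's start with the read budget, using rough figures. Two lanes give us perhaps 500 million read pairs, or 2 million per library, which is about 400 Mb. If we target around 2 Mb per group and keep 10–30% as unique, on-target sequence, we get 20–60-fold coverage. Calling heterozygotes needs about 10-fold. Large genomes or poor libraries may run out of unique molecules first, but after duplicate removal and depth filtering, that mainly costs us sites.

Next we can ask whether shared indexes put foreign sequence into our estimates. They will certainly put it into the raw assemblies, since half the reads on an index could belong to another animal. But these groups separated hundreds of millions of years ago. Their synonymous sites are saturated, and even conserved genes typically differ at 20% or more of bases, against a few percent between alleles. Foreign reads therefore form separate contigs, which we discard by keeping best matches to the correct group. Index swapping between close relatives is harder to see, but at roughly 1% or less it gives us under one stray read at 30-fold coverage, against fifteen for a true second allele. We would need something nearer 10% to miscall many genotypes.

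Finally, could the baits miss divergent alleles? Even 5% synonymous diversity means only one or two differences per 100 coding bases, while long baits tolerate roughly 5–10% mismatch. Species distant from the bait source will lose some exons, but both alleles of a recovered exon should usually be captured.

So we should land close to the true values for the genes recovered, probably within roughly 10–20%, which is small beside the severalfold differences likely among species. The most diverse species may read slightly low, and index sharing should add negligible error.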